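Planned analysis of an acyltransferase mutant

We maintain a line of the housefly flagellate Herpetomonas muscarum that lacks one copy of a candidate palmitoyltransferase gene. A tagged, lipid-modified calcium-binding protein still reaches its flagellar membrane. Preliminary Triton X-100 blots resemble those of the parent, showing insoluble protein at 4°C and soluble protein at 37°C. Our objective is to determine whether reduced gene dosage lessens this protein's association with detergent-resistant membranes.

**Rationale.** The preliminary blots establish association but cannot rank its strength. Both conditions are saturated, so even a large partial defect could pass unnoticed. Inference will rest on a third temperature, at which the parent mostly resists extraction and a weakened mutant would not.

**Calibration.** Parental cells will be tested from 16 to 28°C, starting with 20°C, which is only a lightly tested default. We will register the point of first release as the test temperature before examining the mutant there.

**Measurement.** Four separately grown cultures of each genotype will receive pre-equilibrated 1% Triton X-100 for exactly 10 minutes under thermostatic control. Parallel cold and warm extractions will confirm the original pattern. Runs in which a cytosolic GFP control pellets will be repeated.

**Statistics.** Equivalent fraction volumes will be blotted. One Welch's t-test will compare background-corrected pellet/soluble ratios between genotypes at the registered temperature.

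**Interpretation.** Greater mutant solubility there alone will indicate diminished but surviving association. Claims about reduced palmitoylation, or about rafts in intact cells, will require independent measurements.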